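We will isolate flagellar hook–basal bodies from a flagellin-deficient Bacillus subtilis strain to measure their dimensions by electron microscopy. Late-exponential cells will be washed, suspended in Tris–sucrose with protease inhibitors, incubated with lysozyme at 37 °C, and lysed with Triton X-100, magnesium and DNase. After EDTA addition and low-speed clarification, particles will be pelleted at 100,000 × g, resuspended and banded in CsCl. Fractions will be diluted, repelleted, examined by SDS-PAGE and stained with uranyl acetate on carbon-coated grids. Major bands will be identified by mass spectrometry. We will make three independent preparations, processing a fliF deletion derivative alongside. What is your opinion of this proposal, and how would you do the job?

The first consideration is whether the particles can be released intact. Bacillus subtilis has no outer membrane, so lysozyme can reach the wall directly, after which Triton dissolves the membrane around the basal body. Magnesium is present when DNase needs it, and EDTA follows only afterward. Protease inhibitors limit degradation, and the absence of flagellin removes entangling filaments without preventing hook assembly, which comes earlier.

The high-speed pellet will also contain ribosomal material, membrane remnants and possibly defective prophage particles. EDTA destabilizes ribosomes, CsCl separates much of the debris by density, and a hook joined to a rod and ring is readily distinguished from a phage tail. Dilution and repelleting remove the cesium salt that would otherwise spoil the gels and staining.

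The fliF deletion is not a perfectly matched background. Without a basal body, FlgM is not exported and sigma D activity falls, lowering autolysin expression and potentially altering lysis and the contaminants recovered. A band missing from this control is therefore not necessarily flagellar. That would matter if bands were assigned by subtraction alone, but mass spectrometry identifies them independently, and the dimensions come from recognizable individual particles.

Detergent and concentrated salt may strip the C ring and export components, while negative staining can flatten particles slightly. These effects limit the description to the stable isolated structure, but should still allow useful measurements of the hook, rod and MS ring. Missing L and P rings would be expected in this organism and would not indicate damage.

I would go ahead as planned. I am reasonably confident that the procedure will yield measurable hook–basal bodies, with the remaining risks being modest yield and loss of peripheral components rather than misidentification.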